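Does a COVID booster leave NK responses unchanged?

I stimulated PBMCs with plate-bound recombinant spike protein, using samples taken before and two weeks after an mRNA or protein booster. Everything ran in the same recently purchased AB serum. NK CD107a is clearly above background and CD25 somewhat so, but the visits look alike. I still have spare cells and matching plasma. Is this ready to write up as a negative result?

Flat results like these can arise when the medium supplies the antibody. Recent serum pools probably contain anti-spike IgG, giving NK cells the same trigger at both visits. In influenza assays, this leaves CD107a and CD25 almost unmoved by vaccination. There, CD25 is driven by IgG and type I interferon, with no detectable IL-2 contribution, whereas IFN-γ needs IL-2 and can reveal cellular change.

So repeat with IFN-γ as your main readout. Batch-test one serum lot, put a portion through protein G Sepharose and sterile-filter it. Look for a 95–98% drop by spike ELISA. Make media containing 10% treated or untreated serum.

Thaw paired visits together, allow 4–6 cytokine-free hours of rest, and seed 200,000 cells per well in each medium, with and without antigen. Anti-CD107a goes in immediately, monensin and brefeldin A at 15 hours, and you harvest at 18. If signals are faint, supplement with IL-12 (12.5 pg/ml) and IL-18 (10 ng/ml), alongside cytokine-only wells.

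After subtracting matched backgrounds, untreated minus treated gives the IgG contribution. Post-booster minus baseline in one medium gives the cellular effect. Depletion isn't known to expose hidden CD107a or CD25 gains.

Break results down by cytomegalovirus serostatus and CD57. Also run IL-12 (5 ng/ml) with IL-18 (50 ng/ml), because seropositive donors may show enhancement there instead.

Your plasma answers the other big question. Compare each donor's two plasmas on their baseline cells, leaving IgG in, and read CD107a after six hours with antigen. Keep the booster types separate. Check again at 18 hours, and with four-week plasma if obtainable.

All this comes from limited influenza evidence that differs between labs: plasma after intramuscular vaccination can increase CD107a, but can also decrease it. Establish the direction for spike yourself. Also confirm that depletion cuts CD107a and CD25 while preserving IFN-γ, and that anti-IL-2 suppresses IFN-γ relative to isotype.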